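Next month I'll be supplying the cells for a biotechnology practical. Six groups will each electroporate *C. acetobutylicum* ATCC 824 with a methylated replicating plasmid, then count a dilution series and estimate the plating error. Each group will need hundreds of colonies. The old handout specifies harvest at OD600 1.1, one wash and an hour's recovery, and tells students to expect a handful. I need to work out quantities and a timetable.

A handful of colonies won't support a dilution series, so the handout needs revising. Younger cells, two washes, DMSO and an extended recovery give something like 3,000 times its yield. With the contribution of each unknown, I won't shorten recovery to fit the session. I'll schedule a morning pulse and afternoon plating.

For the DNA, I need at least 10 µg per group, grown in *E. coli* containing pAN2.

For each cell batch, I'll grow overnight serial dilutions anaerobically in 2×YTG at 37°C and seed 310 mL with 10 mL of one that's still vigorous. I'll collect at OD600 0.2–0.25, using six tubes at 5,000 × g and 4°C for 10 minutes. The pellets are washed with 40 mL each, then 15 mL each, of ice-cold anaerobic buffer at pH 7.4 (270 mM sucrose, 5 mM Na₂HPO₄, 5 mM NaH₂PO₄), and pooled into two tubes for the last spin. They end up in about 1.6 mL total, with DMSO added to 10% (w/v).

That makes two full portions, so I need three batches plus spares, rather than a denser culture. Bench experience suggests they'll last up to eight weeks at −80°C.

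Students will thaw cells on ice for 20 minutes and hold 590 µL with the DNA on ice for two more. They'll pulse in suitably large cuvettes at 2.0 kV, 25 µF and infinite resistance, add 1 mL of warm anaerobic 2×YTG and transfer into another 9 mL. After at least four hours at 37°C, they'll pellet at room temperature, resuspend in 0.5 mL and plate dilutions on selective clostridial growth medium.

The improvement isn't the same in every lab, so I'll rehearse both versions with the class plasmid, using a thawed portion for the new one, and compare colonies ÷ (µg × fraction plated). If both are weak, I'll check methylation and oxygen exposure. Once a clear win repeats in a second batch, I'll rewrite the handout and set the class dilutions from my counts.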